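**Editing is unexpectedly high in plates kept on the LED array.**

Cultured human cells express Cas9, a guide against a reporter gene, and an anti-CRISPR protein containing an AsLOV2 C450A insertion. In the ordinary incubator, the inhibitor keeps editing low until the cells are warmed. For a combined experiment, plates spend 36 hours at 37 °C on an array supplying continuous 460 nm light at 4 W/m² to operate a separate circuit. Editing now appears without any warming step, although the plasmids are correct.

The inhibitor has spent a day and a half in blue light. Its mutation makes it easy to dismiss that exposure and blame weak expression, but C450A can reach a lit-like state without forming an adduct when illumination lasts for hours. Switching off an inhibitor releases Cas9, so the symptom is increased editing.

**Check.** Multiply irradiance by seconds of exposure. Here, 4 × 129,600 gives roughly 520 kJ/m², and about 350 kJ/m² can inactivate a bacterial C450A hybrid. That figure is only a guide for other hosts and proteins, so test your own cells. Run lit and shielded wells at 37 °C, plus warmed dark wells. Include insert-free inhibitor and no-inhibitor controls, and probe the medium to exclude heating by the array. Light is implicated if editing with the illuminated hybrid climbs toward the no-inhibitor level while the insert-free inhibitor still works.

**Remedy.** Keep the cells dark whenever the inhibitor must stay active. If the other circuit requires light, try shorter exposures or add G528A/N538E, which can weaken the light response. Validate either change over the complete schedule.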